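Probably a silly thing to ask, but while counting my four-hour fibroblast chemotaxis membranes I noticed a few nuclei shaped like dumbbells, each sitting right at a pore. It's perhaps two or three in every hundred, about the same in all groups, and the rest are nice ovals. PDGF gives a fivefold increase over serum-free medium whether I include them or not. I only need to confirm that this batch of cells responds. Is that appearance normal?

Yes, that's normal. Those are almost certainly cells that were partway through a pore when you fixed them. A fibroblast nucleus is usually wider than the pore, so it pinches in the middle as it squeezes through, giving a dumbbell with a lobe on either side of the membrane. After only four hours you'd expect to catch some in transit.

Two or three per hundred, sitting at pores and evenly spread across groups, is no cause for concern, especially with the rest being smooth ovals. Your fivefold increase with PDGF holds either way, so this batch responds and you don't need to repeat the assay.

To keep your counts consistent from here:

1. Pick one rule and apply it to every group. I'd count a nucleus if most of it is in focus on the underside of the membrane, though excluding everything still in a pore is equally reasonable.

2. Count each included dumbbell as one cell. If you ever automate the counting, check this, because watershed separation tends to split that shape into two.

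3. Note the rule alongside the passage number, PDGF concentration and fold increase, so you have a benchmark for the next batch.

If you're curious, focus slowly up and down through one at 40x. You should see one lobe sharpen and then the other, with the narrow neck lying in the pore. It's worth saving a picture for the next person who counts these membranes, and then you can go ahead and use the cells.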